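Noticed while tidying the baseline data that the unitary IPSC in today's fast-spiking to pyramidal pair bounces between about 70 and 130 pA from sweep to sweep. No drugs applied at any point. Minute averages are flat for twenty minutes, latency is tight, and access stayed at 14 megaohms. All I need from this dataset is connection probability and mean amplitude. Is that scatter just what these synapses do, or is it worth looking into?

That scatter is just what these synapses do, and it doesn't need investigating. Each spike releases a variable number of vesicles across a limited set of contacts, so 70 to 130 pA around a mean near 100 pA is quite ordinary. Flat minute averages, tight latency and steady access all point to a healthy, stable monosynaptic connection.

Count the pair as connected and take the mean from all the baseline sweeps, aligned to the presynaptic spike. Include any failures, and exclude sweeps only by a fixed rule, such as a spontaneous event overlapping the response. Around 30 to 50 sweeps will pin down the mean to within a few percent at this level of scatter. Keep the stimulation interval, holding potential and internal chloride the same across pairs, since all three affect amplitude.

For connection probability, weak connections are the ones you could miss, so average a similar number of sweeps before calling a pair unconnected. Report connected over tested pairs along with the range of intersomatic distances, and carry on with the analysis.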